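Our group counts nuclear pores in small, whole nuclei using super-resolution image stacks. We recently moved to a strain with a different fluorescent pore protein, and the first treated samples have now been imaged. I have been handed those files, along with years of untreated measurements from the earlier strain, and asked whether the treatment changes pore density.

Most people would start by testing the new numbers against the archive. However, switching nucleoporins can itself shift counts, even between equally bright subcomplex partners. I will first establish the new strain's untreated baseline over independent replicates, with its predecessor alongside. That check matters because the evidence comes only from fission yeast. Then every treatment experiment gets a stage-matched control with the identical protein and fluorophore. My reported quantity will be each nucleus's density divided by the mean of that accompanying control.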